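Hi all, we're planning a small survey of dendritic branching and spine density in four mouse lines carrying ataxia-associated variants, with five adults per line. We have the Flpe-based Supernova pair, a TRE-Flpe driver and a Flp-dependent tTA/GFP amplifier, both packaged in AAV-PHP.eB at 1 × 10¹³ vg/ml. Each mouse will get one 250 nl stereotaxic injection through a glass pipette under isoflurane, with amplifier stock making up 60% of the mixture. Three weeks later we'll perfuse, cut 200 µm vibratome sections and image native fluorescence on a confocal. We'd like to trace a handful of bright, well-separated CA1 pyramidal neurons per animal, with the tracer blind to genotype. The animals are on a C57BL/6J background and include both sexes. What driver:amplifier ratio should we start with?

The ratio mainly determines how many cells are labelled. Leaky TRE activity occasionally produces enough Flpe to unlock the amplifier, after which tTA drives more Flpe and the cell becomes bright. Diluting the driver should therefore reduce cell number much more than brightness, provided the amplifier stays abundant. At 60% of 250 nl, each injection delivers 1.5 × 10⁹ amplifier genomes, a substantial local dose.

Equal titres might suggest simply filling the remaining 40% with driver stock. That would put many driver copies into neurons near the pipette, each another opportunity for leak, with possible additional transcription from the AAV terminal repeats. In the tightly packed CA1 layer, the likely result is overlapping arbors. The opposite concern is that Flpe is relatively inefficient at body temperature, so an extreme dilution could label almost nothing. Together these favour a dilution of a few orders of magnitude. At 1:1,000, there are still 1.5 × 10⁶ driver genomes per injection, although the fraction that will trigger labelling cannot be calculated from titre.

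The other conditions give little reason to move that estimate. The strain dependence of PHP.eB concerns crossing the blood-brain barrier, and these are direct injections into a permissive background. Three weeks is normally enough for amplified GFP to reveal spines by native fluorescence. Sections of 200 µm will truncate some dendrites, but that limits the branching measurement at any ratio. What remains uncertain is the leak of this particular driver preparation, which is worth measuring before committing the twenty study animals.

The recommended start is 1:1,000 driver to amplifier by vector genomes. For 10 µl, combine 6 µl of amplifier stock, 0.6 µl of driver prediluted 1:100 and 3.4 µl of vehicle. Confidence is high that the driver needs substantial dilution, but only moderate that this value is within tenfold of the best one. First run it alongside 1:100 and 1:10,000 in two spare C57BL/6J mice each, keeping the amplifier dose and three-week interval fixed, then use the ratio that gives isolated, well-filled neurons across all four lines.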